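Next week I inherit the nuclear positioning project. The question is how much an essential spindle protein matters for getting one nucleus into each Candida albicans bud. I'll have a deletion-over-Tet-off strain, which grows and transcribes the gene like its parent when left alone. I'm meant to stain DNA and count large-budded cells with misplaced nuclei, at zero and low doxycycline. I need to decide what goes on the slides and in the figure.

Zero drug doesn't guarantee full gene function, even when growth and transcript look right. Candida relying on one Tet-off ARF2 allele is abnormally large before repression, although its actin polarizes normally. So the answer depends on the trait, and I can't assume either outcome for a different gene. If my strain already misplaces nuclei, subtracting its zero-dose count would discard part of the very effect I'm after.

That means I need nuclear counts from the parent, with and without drug. I also need them from an add-back, so I'll start integrating the gene into the conditional strain now, with 1 kb on either side to cover its promoter and terminator. I'll confirm that our low dose cuts the transcript and leaves growth largely intact, and run untreated heat and wall stress plates on the side.

The zero-dose counts determine the figure. Agreement with the parent lets me keep the planned comparison. Extra errors that survive the add-back send me to check the strain and constructs. Extra errors that it removes belong to the gene, and I'll show both doses against wild type.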